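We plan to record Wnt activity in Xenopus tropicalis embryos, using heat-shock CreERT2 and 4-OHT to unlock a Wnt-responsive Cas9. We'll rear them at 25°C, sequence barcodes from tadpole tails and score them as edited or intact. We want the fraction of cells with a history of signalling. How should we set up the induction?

Your measurement depends on a temporary trigger working in every cell. Such triggers often reach only a subset, and the rest dilute the effect. Even cultured cells loaded with several plasmids frequently fail to express them all, for reasons nobody knows. In your frogs, unrecombined cells would look Wnt-naive, making the fraction too low.

Zebrafish suggest a starting point, on limited evidence. Three spaced shocks there barely beat one, which edits about 20% of brain barcodes, probably because each pulse recombines few cells. An early shock plus 16 short pulses gives about 80%, with larger deletions and no apparent survival cost. Those embryos sit singly in PCR tubes of 10 µM 4-OHT, alternating 25 minutes at 37°C with 45 at 28.5°C.

Don't copy those temperatures or assume that frogs tolerate the tubes. Find a mild shock that induces your promoter, give one early, then repeat it frequently with 4-OHT always present. Compare editing and survival after one, three and seventeen pulses. If coverage is limiting, editing should climb.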